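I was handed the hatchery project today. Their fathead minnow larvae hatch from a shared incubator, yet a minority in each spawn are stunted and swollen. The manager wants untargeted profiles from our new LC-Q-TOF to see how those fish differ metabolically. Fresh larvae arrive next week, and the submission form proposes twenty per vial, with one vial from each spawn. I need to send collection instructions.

More tissue does not always produce more usable features. With a sensitive Q-TOF, one four- or five-day zebrafish can match ten after quality filtering. Ion suppression or saturation might explain that, though I can't assume so.

Twenty minnows in a vial would bury the few swollen ones among healthy siblings. I therefore want each fish photographed, scored and frozen alone, with 8–12 affected fish and as many normal ones from matching spawns.

Will a lone minnow be enough? Reports from other labs disagree, and this is another species. I'll run one, two and ten per vial, checking key metabolites and precision as well as filtered counts. Only a clear loss would persuade me to pool.

I'll freeze-dry each fish, mill it with beads in 500 µL of 80% isopropanol and spin it down. Spare normal fish will become my pooled quality control, diluted to one larva equivalent and run with blanks and a dilution series. Then I can color the principal component plot by appearance and see whether the swollen fish stand apart.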